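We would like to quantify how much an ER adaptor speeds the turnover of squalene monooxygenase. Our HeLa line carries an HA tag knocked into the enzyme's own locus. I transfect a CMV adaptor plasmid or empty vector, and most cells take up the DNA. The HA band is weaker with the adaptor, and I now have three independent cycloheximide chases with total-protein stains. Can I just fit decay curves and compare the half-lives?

Yes, the standard analysis suits these data. Such assays can understate degradation when the substrate is overproduced from a strong promoter, probably because it exceeds the capacity of the cell's ER disposal machinery. Your enzyme is made from its own locus, so there is no plasmid-driven substrate excess to correct. Only the adaptor is under CMV, and it can stay there.

1. Confirm that the HA bands lie within the detector's linear range, and subtract the local background from each.

2. Divide each band by the total-protein signal in its lane.

3. Express every time point relative to time zero for the same condition and experiment. This keeps the lower starting level in adaptor-transfected cells from being counted as faster decay.

4. Fit each time course to fraction remaining = exp(−kt), and calculate the half-life as ln(2)/k. Inspect the residuals to see whether a single exponential is adequate. If a curve never approaches one half, report that its half-life exceeds the chase instead of extrapolating far beyond your data.

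5. For each experiment, divide k with adaptor by k with empty vector. Report all three ratios and their geometric mean, with an interval calculated on the log scale. Treat the independent experiments as your replicates.

6. State the transfection efficiency alongside the result. Untransfected cells also contain tagged enzyme, so they will make the measured effect somewhat smaller and may add a slow tail to the curve.

Check your records to be sure that the paired cultures had the same medium and similar density, since cholesterol affects this enzyme's stability. Exclude late time points only for a stated reason, such as visible cell death.

If the rate is consistently higher with the adaptor, you can conclude that overexpressing it accelerates turnover of the endogenous enzyme, and give the fold change.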